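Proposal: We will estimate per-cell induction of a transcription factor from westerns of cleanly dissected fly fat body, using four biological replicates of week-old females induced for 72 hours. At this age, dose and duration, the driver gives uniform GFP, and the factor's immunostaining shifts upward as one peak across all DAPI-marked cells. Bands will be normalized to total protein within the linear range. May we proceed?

Review: This assigns a tissue's fold change to its individual cells, which fails when unchanged cells dilute a responsive few. Fat body can behave that way, accumulating a protein in a minority of cells while the same driver expresses GFP everywhere. The blot then understates the responders and exaggerates the typical cell.

For that to happen, some cells must be left behind. Your staining concerns the factor itself, includes every cell through an independent marker, and matches the blot conditions. Since the population moves together, the bulk ratio is a reasonable per-cell estimate. Please proceed, and report the induced-to-uninduced ratio with its uncertainty across the four replicates.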